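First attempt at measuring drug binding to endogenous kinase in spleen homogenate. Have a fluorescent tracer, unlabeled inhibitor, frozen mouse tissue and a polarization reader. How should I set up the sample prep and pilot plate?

Make a concentrated, cleared extract and first establish that it gives a signal the inhibitor can displace. Polarization needs kinase at a concentration near the tracer's Kd or higher, which endogenous protein may not reach. Spleen also brings plenty of hemoglobin and DNA, so a far-red tracer is preferable.

1. Homogenize 50 to 100 mg on ice in five volumes of 50 mM HEPES pH 7.5, 150 mM NaCl, 5 mM MgCl2 and 1 mM DTT, with EDTA-free protease and phosphatase inhibitors. Add 0.5% NP-40 only if the kinase is membrane associated, because micelles can bind tracer.
2. Add Benzonase at 100 U/mL, leave for 30 minutes on ice, and spin cold at 20,000 × g for 20 minutes, or 100,000 × g if available.
3. Desalt on a spin column to remove competing ATP, measure protein by BCA with a buffer blank or by Bradford, and keep the extract cold.
4. In a black, nonbinding 384-well plate, make eight twofold dilutions from about 4 mg/mL final, in 20 µL with 0.01% Tween-20. Use 1 to 5 nM tracer, the lowest that reads reliably.
5. At each dilution, run triplicates of tracer plus vehicle, tracer plus 10 µM inhibitor, and extract alone, all at 1% DMSO. Include tracer in buffer and, if possible, recombinant kinase in both buffer and extract.
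6. Read at 30, 60 and 120 minutes at room temperature. Subtract extract blanks from each channel before calculating mP, and watch total intensity for absorption by hemoglobin.

Choose the lowest extract concentration giving a stable displaceable window, ideally 50 mP or more, then run a ten-point, threefold inhibitor series from 10 µM. Report an apparent IC50, since tissue binding lowers free drug. Tracers often bind several kinases, so confirm identity with a structurally unrelated selective inhibitor or immunodepletion.

If only spiked kinase gives a window, the endogenous level is too low. Enrich it, or switch to kinobead competition with a western readout.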